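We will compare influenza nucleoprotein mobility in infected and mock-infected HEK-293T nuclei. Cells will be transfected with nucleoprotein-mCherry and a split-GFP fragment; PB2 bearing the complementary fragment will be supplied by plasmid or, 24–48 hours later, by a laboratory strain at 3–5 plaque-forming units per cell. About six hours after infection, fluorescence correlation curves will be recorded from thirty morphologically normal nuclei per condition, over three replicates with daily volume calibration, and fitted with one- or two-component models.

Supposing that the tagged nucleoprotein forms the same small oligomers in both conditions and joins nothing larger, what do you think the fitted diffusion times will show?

The diffusion time is set by the width of the observation volume and the diffusion coefficient, as τ = w²/4D. Daily calibration accounts for the width, while the coefficient depends on particle size and the surrounding medium. With the same oligomers in both conditions, a difference must come from the medium or the measurement.

Infection could alter nuclear viscosity or crowding, and diffusion time would change in proportion. For compact particles, diffusion time scales with the cube root of mass, so a 26% rise in viscosity would mimic a doubling, while mimicking a ribonucleoprotein-sized assembly would take a rise of roughly twofold or more. Six hours into infection, in morphologically normal nuclei, a change on that scale is unlikely. Newly made viral protein is a small addition to the roughly 100 mg/mL or more of macromolecules already present. Local chromatin changes may add scatter, but any average shift should be small beside ordinary variation between nuclei. Free mCherry could confirm this if a shift appeared.

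Infection also supplies untagged nucleoprotein, which can mix into the oligomers. That could lower their brightness and change the correlation amplitude, but at the same oligomer size it barely changes diffusion. Separately, mCherry flickers on timescales of tens to hundreds of microseconds, which a two-component fit can mistake for a fast species. This occurs in both conditions and is handled by a dark-state term and matched excitation power.

The fitted diffusion times should therefore be essentially the same in infected and mock-infected nuclei. A rough expectation is one to a few milliseconds, depending on the focal width and oligomer size, and slower than free mCherry. One diffusing component should describe the curves adequately once flicker is allowed for. If a second is fitted, its time and fraction should be similar in both conditions, with no slow population specific to infection.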